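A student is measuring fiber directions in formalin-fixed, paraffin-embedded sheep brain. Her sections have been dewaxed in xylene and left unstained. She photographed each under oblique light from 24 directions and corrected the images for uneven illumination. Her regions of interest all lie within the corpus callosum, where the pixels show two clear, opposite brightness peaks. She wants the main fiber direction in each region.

**1. The corpus callosum is white matter. Why is that relevant?**

White matter stays measurable by scattered light imaging after dewaxing, as her clear peaks confirm.

**2. When would she need to scan with the paraffin still present?**

She would do so for gray matter, whose orientations sink into noise after xylene and return only partly with staining. Her regions contain none.

**3. How should she proceed?**

She should analyze her existing images, converting each pixel's peak angles to an orientation with (φ₁ + φ₂)/2, modulo 180°.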